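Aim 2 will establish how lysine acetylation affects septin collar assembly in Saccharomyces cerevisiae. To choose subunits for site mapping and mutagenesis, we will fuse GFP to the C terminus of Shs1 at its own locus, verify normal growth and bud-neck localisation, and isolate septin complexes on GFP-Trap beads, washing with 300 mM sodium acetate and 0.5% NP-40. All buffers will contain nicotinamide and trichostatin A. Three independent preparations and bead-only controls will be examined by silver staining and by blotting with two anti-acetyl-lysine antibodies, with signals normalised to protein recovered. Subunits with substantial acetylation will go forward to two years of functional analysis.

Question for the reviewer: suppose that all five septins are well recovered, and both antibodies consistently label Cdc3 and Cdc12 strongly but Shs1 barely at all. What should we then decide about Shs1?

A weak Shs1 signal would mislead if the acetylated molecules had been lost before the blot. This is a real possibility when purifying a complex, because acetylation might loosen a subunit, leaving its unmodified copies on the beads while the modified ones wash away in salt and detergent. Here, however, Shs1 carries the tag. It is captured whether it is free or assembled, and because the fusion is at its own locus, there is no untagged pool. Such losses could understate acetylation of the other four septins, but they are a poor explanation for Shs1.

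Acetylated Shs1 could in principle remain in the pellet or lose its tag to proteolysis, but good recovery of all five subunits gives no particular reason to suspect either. But could the tag have prevented the acetylation in the first place? The faint subunit is also the only one fused to GFP, which could obstruct an acetyltransferase or disturb contacts made by the C-terminal tail. Normal growth says little, since yeast can usually grow without Shs1, and reaching the bud neck need not require normal modification. Strong Cdc3 and Cdc12 signals argue against general deacetylation in the lysate, but those proteins are untagged. Every replicate and both antibodies would reproduce an effect of the fusion.

I would advance Cdc3 and Cdc12 and keep Shs1 under consideration until it has been measured without a tag. The applicants should recover native Shs1 through a partner such as Cdc11-GFP and compare its signal per unit protein with that of the fusion. Because untagged Shs1 runs close to Cdc3, they should resolve the two and confirm the band by its absence from a deletion strain. The tag may prove harmless, but that assumption should be tested before it directs two years of work.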